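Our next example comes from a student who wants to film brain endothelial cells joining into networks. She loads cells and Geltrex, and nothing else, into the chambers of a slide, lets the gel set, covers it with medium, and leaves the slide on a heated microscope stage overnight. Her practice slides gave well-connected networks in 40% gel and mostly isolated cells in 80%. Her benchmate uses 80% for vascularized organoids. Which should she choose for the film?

Notice that her chambers hold only cells and gel, and they sit still. Her benchmate can disregard poor branching in gel alone because his droplets are temporary carriers, releasing cells onto an organoid where the networks then form. He also needs droplets that survive shaking, and even 60% breaks easily. She has neither tissue to receive the cells nor floating droplets to protect. Her practice slides reproduce the real experiment, so she should trust them. She mixes two parts gel with three parts cold cell suspension and films at 40%.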